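Precipitating vesicles from culture medium is meant to reveal which RNAs cells package into them. When the culture is infected, virus particles come down too, and their RNA joins the apparent cargo. Finding an RNA in the pellet therefore doesn't place it in a vesicle.

Nor does overlap in an image place a protein in a caveola, a small pit in the cell membrane. It may occupy a clathrin-coated pit alongside, which goes unrecognised without a third label. Both methods exaggerate membership by leaving the neighbour unresolved.

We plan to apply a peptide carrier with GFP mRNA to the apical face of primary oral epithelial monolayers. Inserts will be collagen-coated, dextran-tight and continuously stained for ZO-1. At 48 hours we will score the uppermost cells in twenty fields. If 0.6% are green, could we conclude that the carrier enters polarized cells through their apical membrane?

This design also infers membership without identifying the neighbours. The monolayer stands where the vesicle or caveola did, and unpolarized cells lying on it stand for the virus or clathrin pit. They could account for the whole 0.6%, so the conclusion would not follow, although the carrier may truly enter apically.

Barrier and junction tests miss overlying cells, and scoring the uppermost layer selects them. There is also a complication that the other cases lack: a neighbour may be a former member, expelled after entry. Discounting it would then understate delivery.

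1. Stain nuclei, ZO-1 and E-cadherin, and mount with a spacer.
2. Acquire confocal stacks from the membrane to above the highest cell, with planes at most 1 µm apart.
3. Classify each positive in XZ and YZ. Report integrated positives per integrated cell, listing overlying and ambiguous cells separately.
4. Withhold the word "artifact" until you have checked for extrusion using unexposed inserts, earlier time points and apical washes.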